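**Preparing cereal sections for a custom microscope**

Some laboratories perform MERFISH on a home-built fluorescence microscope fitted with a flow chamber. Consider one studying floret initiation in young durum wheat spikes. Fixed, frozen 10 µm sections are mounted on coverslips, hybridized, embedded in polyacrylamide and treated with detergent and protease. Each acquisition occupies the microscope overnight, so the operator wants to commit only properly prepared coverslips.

The natural first move is to keep digesting until the specimen vanishes. Wheat may never do so, most likely because its walls withstand the treatment, yet its transcripts can still be read. Changing the microscope does not change that chemistry. Use a timed digest and assess the fluorescence against which spots must be detected.

Record a 10× DAPI-channel view before hybridization, photobleach for 3–8 hours in 70% ethanol, and repeat the view under equal illumination. Persistently bright specimens need the longer exposure. Following embedding, allow one day in clearing buffer with proteinase K at 47 °C, then one to four days at 37 °C with the enzyme omitted.

On the day of acquisition, reassess autofluorescence and bleach for an additional 3 hours if it persists. Apply DAPI and PolyT and verify the staining. Diminished background and well-defined nuclei justify assembling the chamber, however visible the spike remains.

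Support for these timings is limited, and no intensity threshold exists. Establish your own by relating inspection images to decoded counts, blank rates and marker patterns.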